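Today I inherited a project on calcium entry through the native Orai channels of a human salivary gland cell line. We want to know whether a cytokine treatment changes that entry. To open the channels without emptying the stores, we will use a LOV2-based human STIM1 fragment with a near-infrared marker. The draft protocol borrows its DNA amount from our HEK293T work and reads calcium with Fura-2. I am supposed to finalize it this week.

I should titrate the actuator, including doses well below the borrowed one, and choose by calcium response. Maximizing expression could cost me signal, because a STIM1 fragment working through endogenous Orai can do less when there is more of it. The evidence is limited to a β-cell line, so I need to look for this in our gland cells.

Fura-2's ultraviolet excitation can activate LOV2 within seconds, so only the first ratio frame would count as resting calcium. I will switch to a red dye and take (F − F0)/F0 near 100 seconds. Every marked cell goes into a plot of response against marker intensity, however faint or silent it is. I will test for a trend in either direction and check whether baselines climb with brightness.

Should bright cells do worse, supplying human Orai1 would normally even out the responses. Here it would obscure the native channels we care about. I will therefore lower expression and compare treated and untreated cells within the same brightness range.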